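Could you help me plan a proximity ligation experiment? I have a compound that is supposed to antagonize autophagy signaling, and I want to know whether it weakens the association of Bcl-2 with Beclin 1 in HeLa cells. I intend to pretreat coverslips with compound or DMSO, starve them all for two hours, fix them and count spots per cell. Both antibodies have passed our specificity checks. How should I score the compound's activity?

Each count reflects the complex present before starvation and whatever starvation then did to it. If starvation separates the partners, blocking that step leaves more spots than DMSO does, just as CGS9343B preserves calmodulin–KSR1 binding after EGF.

First follow starvation without compound, and pick a time when the change is complete. Then image fed and starved cells, each with DMSO or compound, in three independent experiments. Scale counts to fed DMSO and subtract fed from starved for each treatment. Unchanged fed counts with a smaller starvation-induced drop indicate blocked release. Scoring only for fewer spots would miss that activity.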